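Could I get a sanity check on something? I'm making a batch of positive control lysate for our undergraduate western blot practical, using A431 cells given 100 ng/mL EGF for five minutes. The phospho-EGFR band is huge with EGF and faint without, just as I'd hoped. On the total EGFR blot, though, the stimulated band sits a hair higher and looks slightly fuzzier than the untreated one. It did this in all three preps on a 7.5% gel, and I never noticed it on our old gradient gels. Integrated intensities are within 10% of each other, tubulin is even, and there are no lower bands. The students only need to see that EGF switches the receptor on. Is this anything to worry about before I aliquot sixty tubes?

No, that's just what activated EGFR looks like, so go ahead and aliquot. Phosphorylation at multiple sites, along with some ubiquitination, slows the receptor and broadens the band. A 7.5% gel spreads out proteins around 175 kDa better than most gradients, which explains why you only see it now. Your matching totals and lack of lower bands are reassuring too.

I'd heat the batch in sample buffer once and freeze single-use tubes at -80°C, with a few spares for loading mishaps. It's worth mentioning the shift in the demonstrators' notes, since any student who spots it has found a second sign that EGF switched the receptor on.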